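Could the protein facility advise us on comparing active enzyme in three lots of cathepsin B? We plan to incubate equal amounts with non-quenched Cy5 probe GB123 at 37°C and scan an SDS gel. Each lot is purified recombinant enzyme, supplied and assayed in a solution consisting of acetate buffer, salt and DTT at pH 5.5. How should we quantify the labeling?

Your readout credits all retained dye to one reactive group. That can mislead when the rest of a reagent attaches to something else, but it requires something else to attach to.

With serum-grown cells, albumin fills that role. Non-quenched Cy5 probes label it even without a warhead, so active-probe and inactive amide lanes both show a strong band near 66 kDa that survives SDS-PAGE. Quenched probe gives only a weak one.

Your tubes contain neither serum nor carrier protein, so there is no albumin to inflate the signal. Use the ordinary method. Label all lots for the same time with excess probe, run them on one gel beside a no-probe blank, and scan below saturation. Subtract local background and compare the enzyme's fluorescence per microgram loaded.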